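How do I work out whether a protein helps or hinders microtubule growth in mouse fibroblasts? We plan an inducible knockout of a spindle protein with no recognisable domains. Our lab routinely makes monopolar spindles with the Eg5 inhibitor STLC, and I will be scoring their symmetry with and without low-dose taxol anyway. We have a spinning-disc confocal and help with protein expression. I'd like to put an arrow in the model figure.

Best answer: An arrow states which way something acts, and your routine measurement only records that a structure has become distorted. If opposing faults can end in the same distortion, even a drug that repairs it may leave you unable to tell them apart. The temptation will be to take lopsided, taxol-corrected asters as a sign of runaway growth and draw an inhibitory bar, when the protein might deserve an activating arrow.

With monastrol in HeLa cells, removing an assembly promoter can give exactly that pattern. The cause is unknown and other labs' experience is mixed. For your cells and inhibitor it is only a possibility, so check it by getting direction elsewhere.

Ice induced and uninduced cells for an hour, add warm medium, and measure prometaphase spindle volume from z-stacks over time. Include time zero, since surviving microtubules give a head start. Then add 1 µM purified protein to tubulin with 1 mM GTP at 37 °C. Use 2.5–5 µM tubulin, with unassembled controls, to detect promotion, and enough for spontaneous assembly to detect inhibition. Confirm filaments by microscopy, and draw the arrow when both approaches agree.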